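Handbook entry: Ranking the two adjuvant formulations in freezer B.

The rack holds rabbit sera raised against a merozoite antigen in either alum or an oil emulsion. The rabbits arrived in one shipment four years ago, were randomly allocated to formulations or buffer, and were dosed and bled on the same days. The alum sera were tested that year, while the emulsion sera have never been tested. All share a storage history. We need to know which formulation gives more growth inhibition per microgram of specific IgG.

A fresh comparator group is needed when vaccines were given to separate cohorts, because antibody potency can shift between cohorts and testing side by side cannot undo that. These rabbits were randomized and immunized together, so the stored sera already provide a concurrent comparison. Proceed without new animals.

1. Purify IgG from every rabbit, including the buffer controls, in one campaign, so that handling is alike.
2. Measure specific IgG in all samples against the same tag-free antigen, calibrated with affinity-purified IgG. This separates antibody amount from quality and excludes antibodies to the tag.
3. Titrate both formulations now, balanced across plates. Reusing the old alum numbers would let assay drift into the comparison.
4. Multiply each well's total IgG by that rabbit's specific fraction, and fit a four-parameter logistic curve against log concentration. Take one EC50 per rabbit, since animals are the replicates. Record a lower bound if inhibition never approaches 50%.
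5. Report the geometric mean EC50 ratio with its confidence interval. Randomization lets you attribute a clear difference to formulation.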